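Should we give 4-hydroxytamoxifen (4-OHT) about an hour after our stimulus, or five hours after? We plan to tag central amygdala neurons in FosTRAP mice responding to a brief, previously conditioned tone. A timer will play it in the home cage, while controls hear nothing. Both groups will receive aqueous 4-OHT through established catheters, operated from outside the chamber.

The thing to examine is whether delivering the stimulus excites the region independently, since a control sharing that delivery would then hide part of the effect. This happens with formalin. Restraint and puncture activate the amygdala even in saline controls, so waiting five hours lets that response fade while formalin's continues.

That problem requires an arousing delivery procedure, and yours has none. Nobody picks up or pricks the mice, and controls simply remain undisturbed. You have no handling response to wait out, and waiting risks losing the brief response to the tone. Take your first option, giving 4-OHT within about an hour, and compare with the silent controls as planned.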